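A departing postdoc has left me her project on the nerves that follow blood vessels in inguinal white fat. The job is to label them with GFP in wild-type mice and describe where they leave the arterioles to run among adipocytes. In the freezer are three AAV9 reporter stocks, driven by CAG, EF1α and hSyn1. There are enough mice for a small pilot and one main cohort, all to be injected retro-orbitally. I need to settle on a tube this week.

What I need most is for the fibres of interest to carry GFP. I can work around a bright adipocyte, but I cannot trace an unlabelled axon.

That counts against hSyn1, tempting as it is. By this route it can skip the TH and CGRP fibres, which are the very ones I expect along vessels. Finding synapsin in them would not reassure me, because the cloned fragment can behave differently from the gene. Nor can I count on anti-GFP to rescue things. CAG should cover both types, but mostly I would be imaging fat cells. EF1α should cover both with less interference, so that is my tube.

I will give 1e12 vector genomes per mouse, keep a saline control, and harvest at four weeks. The support for this choice is thin and other groups' experience varies, so the pilot must show how much of each antibody-stained population is GFP-positive in bundles, on arterioles and in parenchyma. If both are well represented, I will proceed, tracing clear of green cells and assigning fibre types from the counterstains.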